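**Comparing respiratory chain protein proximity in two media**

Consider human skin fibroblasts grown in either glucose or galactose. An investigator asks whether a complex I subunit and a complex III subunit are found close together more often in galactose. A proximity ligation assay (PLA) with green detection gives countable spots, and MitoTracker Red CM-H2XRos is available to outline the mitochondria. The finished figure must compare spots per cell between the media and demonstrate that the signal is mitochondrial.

These two aims call for separate coverslips. Although a single doubly labeled preparation seems economical, loading this MitoTracker before fixation can depress the PLA count. Changing the carbon source may also change membrane potential, and hence dye uptake, so the error need not be equal in the two media.

Grow duplicate sets in each medium. The set for counting, including its negative controls, receives no MitoTracker. The other receives 500 nM for 30 minutes while alive. Fix and assay them together.

From the dye-free set, project whole-cell stacks, apply a common threshold derived from the controls, and divide spots by nuclei. From the stained set, inspect overlap in single optical planes and measure mitochondrial volume per cell. Immunofluorescence on additional coverslips is the better measure of content when potential differs. If content changes in galactose, also report mean dye-free spots per cell divided by mean mitochondrial content per cell.

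The size and cause of the loss remain uncertain. It can be checked locally by comparing stained and unstained coverslips from each medium under identical imaging.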